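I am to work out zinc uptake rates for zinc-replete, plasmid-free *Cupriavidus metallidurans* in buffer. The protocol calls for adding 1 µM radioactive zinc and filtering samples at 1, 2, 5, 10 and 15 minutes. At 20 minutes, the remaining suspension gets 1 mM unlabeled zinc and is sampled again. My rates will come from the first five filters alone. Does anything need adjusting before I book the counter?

I should run the protocol as written and fit uptake in the usual way. A 1 mM chase does matter when measuring efflux from this strain in buffer, where initial net label loss is about 40% slower than with 0.1 mM. For that job I would use the lower dose. But all five of my samples will be on their filters before the chase goes in, and a later addition cannot affect them. I will plot cell-associated zinc against time for those samples and take the initial slope as the uptake rate.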